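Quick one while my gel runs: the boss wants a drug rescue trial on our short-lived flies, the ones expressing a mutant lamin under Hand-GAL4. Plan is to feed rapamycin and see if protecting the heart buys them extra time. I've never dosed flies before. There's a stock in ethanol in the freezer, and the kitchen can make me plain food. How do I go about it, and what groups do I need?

I'd use 200 µM rapamycin in the food from early adulthood, since it delays larval growth.

1. Cool the food below 60°C and mix in the stock, using 4 mL per litre if it's 50 mM. Give controls equal ethanol. Dry overnight, refrigerate in the dark and use within two weeks.
2. Run mutant lamin, wild-type lamin and driver-only flies, each with drug and vehicle. Add 50 µM if you can.
3. Use 100 flies per group and sex, 20 per vial, flipping and scoring every two days.
4. Confirm dosing with a phospho-S6K blot, and image hearts before deaths begin.

Rapamycin also extends normal lifespan, so look for a larger benefit in mutants alongside better heart function. Hand-GAL4 hits nephrocytes and wing hearts too, so confirm with tinC-GAL4 before crediting the heart. If your mutants have blistered or torn wings, clip every group's wings on eclosion day, since flies getting stuck could mask a rescue.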